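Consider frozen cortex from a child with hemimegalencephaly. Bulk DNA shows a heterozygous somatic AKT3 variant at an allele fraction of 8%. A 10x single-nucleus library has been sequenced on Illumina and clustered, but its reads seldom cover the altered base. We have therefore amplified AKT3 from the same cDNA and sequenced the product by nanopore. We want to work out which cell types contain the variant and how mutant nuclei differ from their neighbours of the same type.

Start with what a real molecule can show. A captured transcript receives a cell barcode and a UMI. If both alleles are equally expressed, n molecules from a carrier all miss the variant with probability 0.5^n. Carriers make up twice the variant allele fraction (VAF), so among genotyped nuclei:

Expected fraction called mutant ≈ 2 × VAF × mean(1 − 0.5^n).

Here that lies between 8% and 16%, although tissue sampling and uneven capture can shift it.

Next comes pooled amplification and sequencing. A chimera or tag error could associate a mutant sequence with another nucleus's valid barcode. Copies of that product would agree, so a consensus would preserve the mistake. This explanation is untested, but barcode matching with consensus calling can indeed give severalfold too many mutants.

A spurious barcode and UMI pair should be less likely than a real one to appear under AKT3 in the Illumina data. The procedure follows from that.

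1. List the pairs assigned to AKT3 in the short reads of retained nuclei.

2. From long reads spanning the variant, form a permissive set matching a barcode and a strict set matching a listed pair.

3. In each set, build quality-weighted UMI consensuses and combine them per nucleus, preferably with a Bayesian genotyper.

4. Compare each set with the formula. A severalfold excess, or calls in independently verified negative cells, warrants higher read and UMI thresholds and another check.

5. Establish carrier types from strict calls only, since a few false calls can implicate a whole lineage. Sparse types stay unresolved.

6. Strict matching loses real molecules, so regain power by comparing expression with permissive calls within those types. Check that strict calls agree in direction, and confirm key findings by joint DNA and RNA profiling where possible.

Nothing here establishes the strict error rate or proves that microglia lack the variant, a point on which labs disagree. If mutant microglia survive strict calling, examine DNA, ideally from single nuclei, before removing them.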